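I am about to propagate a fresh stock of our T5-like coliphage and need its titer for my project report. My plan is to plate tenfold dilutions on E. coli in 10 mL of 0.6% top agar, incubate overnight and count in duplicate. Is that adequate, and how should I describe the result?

Use 0.3% agar, which is 3 g per liter of LB, over a 1.5% base. Your 0.6% overlay would give much smaller plaques and a titer two- to fourfold lower. Agarose at 0.3% also falls short, by about a third in count.

You can safely write that concentrated overlays slow phage diffusion and reduce plaque size. Writing that they prevent infections would go too far, since the missing plaques may just be too small to see. Plate in the softer agar and report "plaque-forming units per mL in a 0.3% agar overlay."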